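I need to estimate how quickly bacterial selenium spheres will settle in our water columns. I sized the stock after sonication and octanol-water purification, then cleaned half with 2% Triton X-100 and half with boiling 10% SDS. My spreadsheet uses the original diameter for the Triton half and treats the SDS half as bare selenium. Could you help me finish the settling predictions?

Remeasure both halves against untreated stock before calculating anything. Triton removes less of the lipid-rich cap than boiling SDS but can aggregate particles more, speeding settling. SDS may leave diameter unchanged or increase it, even within one strain, for unknown reasons.

Measure diameter and polydispersity in water, and inspect several electron microscopy fields, since broad distributions make light scattering unreliable. Separately, assay bound lipid, protein and carbohydrate per dry milligram, because SDS-boiled particles cannot be assumed bare. Laboratories report mixed outcomes, so model your own measurements and verify them in one column.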